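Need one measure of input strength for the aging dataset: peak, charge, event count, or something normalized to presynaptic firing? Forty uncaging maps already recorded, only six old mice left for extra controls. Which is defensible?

Use charge as the primary measure, baseline-subtracted over a fixed window, typically about 7 to 50 ms after the flash. Uncaging evokes scattered, overlapping EPSCs, so peak depends on synchrony and event counts miss the most where input is strongest. Exclude sites with direct responses and subtract the charge in a matched prestimulus window, since spontaneous activity may change with age.

Charge alone can't distinguish weaker connections from presynaptic cells that fire less to the flash, so spend the six mice on that:

- Record cell-attached excitation profiles in the main source layers, aiming for four or five cells per mouse, with exactly the original settings and solutions. Leave inhibition intact, because the flash also fires parvalbumin interneurons that can suppress source cell spiking. This may vary with layer and age, so your profiles need to capture it.
- Interleave young controls, and compare total spikes per profile, spread and latency. Check that your window captures the spikes at both ages.
- If firing is similar, report raw charge with the profiles as support, including the confidence interval on the difference.
- If it differs, also show charge divided by mean spikes per profile for each layer and age, bootstrapping by animal. Keep this secondary, because the denominator is noisy and comes from different mice.

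Fix the window and exclusions before comparing ages, and use a mixed model with cells nested within mice. If the age effect disappears after normalization, report reduced evoked input without claiming synaptic loss.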